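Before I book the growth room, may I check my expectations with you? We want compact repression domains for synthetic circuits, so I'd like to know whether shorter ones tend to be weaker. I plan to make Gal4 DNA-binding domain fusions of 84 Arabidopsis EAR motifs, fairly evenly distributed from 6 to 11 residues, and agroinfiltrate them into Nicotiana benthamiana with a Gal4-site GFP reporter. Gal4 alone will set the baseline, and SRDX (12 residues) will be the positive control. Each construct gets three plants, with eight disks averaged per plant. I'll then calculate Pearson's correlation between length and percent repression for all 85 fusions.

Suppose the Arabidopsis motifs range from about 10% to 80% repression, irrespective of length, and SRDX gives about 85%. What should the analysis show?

Let's picture the scatter plot. We have six columns of points, at lengths 6 to 11, each spanning about 10% to 80% repression. Then we add SRDX at the top right. It differs from the rest in having been chosen for its strength, and it is also the longest, so could it create a correlation by itself?

We can size that up roughly. The 84 motifs have a mean length of 8.5 and a standard deviation of about 1.7. If repression is evenly spread, its mean is 45%, with a standard deviation of about 20 points. SRDX therefore sits about two standard deviations out on each axis, and shifts r by roughly (2 × 2)/88, or 0.05. Chance alone gives r a standard deviation of about 0.11, and significance requires about 0.21. That point could tip a borderline result, but it is far too mild to create a convincing trend.

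Next we ask whether an error in the Gal4-only baseline really cancels. If Gal4 alone expresses differently from the fusions, all our percentages will be off. However, a shared baseline shifts and rescales every value in the same way, which leaves Pearson's r unchanged.

So we should see an essentially flat cloud and a small, nonsignificant correlation, around +0.05 and usually between about −0.15 and +0.25. We can also report r without SRDX, which should be near zero. Under your assumptions, shorter motifs are no weaker, and some with six or seven residues should repress strongly. Go ahead and book the room.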